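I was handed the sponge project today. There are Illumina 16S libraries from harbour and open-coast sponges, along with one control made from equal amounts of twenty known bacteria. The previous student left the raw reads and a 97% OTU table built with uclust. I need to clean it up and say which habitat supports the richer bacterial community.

Natural communities hold many rare members, while an even control holds none. Raising my cutoff until the control shows twenty could therefore erase real sponge bacteria unnoticed. I'll begin by dropping OTUs below 0.005% of total reads, and examine what nearby cutoffs cost the sponges, with habitats concealed. Should the control remain several times too rich, I'll look for missed chimeras and contamination and rebuild the table with UPARSE, mothur or a denoiser. They usually leave far fewer false OTUs than the hundreds that uclust can.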